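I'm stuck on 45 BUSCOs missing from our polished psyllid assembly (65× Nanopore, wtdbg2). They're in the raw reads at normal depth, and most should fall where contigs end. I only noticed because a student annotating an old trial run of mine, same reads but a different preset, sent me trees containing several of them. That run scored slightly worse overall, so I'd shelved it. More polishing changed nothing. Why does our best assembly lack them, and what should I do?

Most likely wtdbg2 dropped those regions while building or trimming its graph. Presets can change read length cutoffs and switch between ordinary (-k) and homopolymer-compressed (-p) k-mers, which probably detect different overlaps. A weaker run can therefore span a better one's gaps, and merging can improve both completeness and contiguity. Polishing can't restore absent regions.

Compare gene identifiers in both BUSCO tables using the same version and lineage, then align the trial contigs carrying those genes to your best assembly. Genes extending beyond contig ends confirm the loss. If they align internally and intact, suspect BUSCO's gene prediction and check with miniprot.

Polish the trial assembly and merge it in with quickmerge, using your best as the query, -ml 10000 and -l near the trial's N50. Verify new joins with spanning reads, repolish, and check that completeness improves without inflating duplication or size. Not every gene will transfer. If many remain missing, reassemble with Flye. Recover whole regions, since other genes are probably missing too.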